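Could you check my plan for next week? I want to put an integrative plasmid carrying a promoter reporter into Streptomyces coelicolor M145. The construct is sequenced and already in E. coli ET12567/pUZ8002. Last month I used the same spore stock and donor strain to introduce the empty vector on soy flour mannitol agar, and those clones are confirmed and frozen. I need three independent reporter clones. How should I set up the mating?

Mating agar can determine whether a Streptomyces yields any exconjugants, so an untested isolate warrants casein starch plates beside soy flour mannitol, plus a methylating donor. Your empty vector clones show that your combination already works, however, and M145 is known to restrict methylated DNA. Repeat last month's procedure. Heat the spores at 50 °C for ten minutes, mix with washed ET12567/pUZ8002 carrying the reporter, and plate on soy flour mannitol with 10 mM MgCl₂. Incubate overnight at 30 °C, overlay as usual, and confirm three clones by PCR.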